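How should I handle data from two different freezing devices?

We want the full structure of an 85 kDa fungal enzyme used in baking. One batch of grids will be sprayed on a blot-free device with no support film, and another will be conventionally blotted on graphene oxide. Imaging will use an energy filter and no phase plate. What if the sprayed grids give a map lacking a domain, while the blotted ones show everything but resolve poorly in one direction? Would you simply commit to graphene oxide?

Maps like those arise because each preparation sets both how many particles stay intact and which way they face. A support can hold complete molecules in a few poses, which blurs the map along one axis. Unsupported ice can hold a mixture, whose average resembles its commonest member. Choosing grids by their maps can therefore throw away good particles.

Human kinesin-binding protein shows the risk. Its unsupported map is truncated, yet close to a fifth of the particles are complete and supply the views that graphene oxide lacks. Recovery is established for that protein in thin ice with a phase plate. For your enzyme and equipment it is the first thing to try, as follows.

1. Retrieve the sprayed-grid stack as it stood before any class selection.
2. Remove the large classes that lack the domain, then repeat 2D classification with an increased number of classes. This matters most, because rare complete views are otherwise swamped.
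3. Pick out detailed averages of the entire enzyme, even those with few members, consulting the graphene oxide classes to identify them. Don't hand this job to 3D classification, which appears less accurate at it on the little evidence available.
4. Confirm that your picks show the enzyme from angles that are uncommon on the support.
5. Join them with the intact graphene oxide particles and refine. Success means more uniform directional resolution with the domain still clearly present.
6. If you find useful particles but too few, acquire more untilted images in thin unsupported ice. Holey gold at 0.3 mg/ml suits kinesin-binding protein and is a reasonable first condition for conventional plunging.

Tilting has mixed results and weakens the signal, but it can improve maps of enzymes below 100 kDa in unsupported ice without a phase plate. Reprocess the sprayed data first, and if the angles you need aren't there, collect a test set at 30–35°.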